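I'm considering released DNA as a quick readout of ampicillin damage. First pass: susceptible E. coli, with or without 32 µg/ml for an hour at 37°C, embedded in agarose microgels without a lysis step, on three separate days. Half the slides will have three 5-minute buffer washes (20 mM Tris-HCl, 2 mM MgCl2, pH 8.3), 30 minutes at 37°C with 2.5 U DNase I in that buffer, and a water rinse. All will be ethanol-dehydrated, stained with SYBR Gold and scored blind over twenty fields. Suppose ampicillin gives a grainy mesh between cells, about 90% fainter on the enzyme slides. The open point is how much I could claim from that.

If this misled you, the likeliest hidden step would be the washing, because only the enzyme slides get 45 minutes in buffer and a rinse. To explain your result, though, buffer alone would have to remove about 90% of the mesh. Small fragments and soluble RNA can diffuse out of a thin gel, but long chromosomal DNA, the kind that forms a mesh, stays trapped in agarose through much longer washes. Washout on that scale is unlikely, and a buffer-only slide would confirm it cheaply.

Embedding could also rupture cells that ampicillin had only weakened, while untreated cells survive. That may well contribute, but it still reflects ampicillin damage and only limits what you can say about when the DNA escaped.

You could reasonably claim that ampicillin causes this susceptible strain to release material that is largely DNA, consistent with wall damage and lysis. SYBR Gold also stains RNA, so the DNase sensitivity is what supports the identification. That is a sound first-pass readout, although the 90% drop is not an exact DNA fraction, and mesh intensity would need calibrating against viable counts before it could measure killing.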